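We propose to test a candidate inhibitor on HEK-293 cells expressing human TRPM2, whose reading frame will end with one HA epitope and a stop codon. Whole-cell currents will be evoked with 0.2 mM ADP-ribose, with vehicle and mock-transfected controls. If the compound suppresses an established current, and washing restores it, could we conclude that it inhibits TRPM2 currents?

Review. A fusion is serving for the natural protein, so I considered whether the added residues might dictate its behaviour, as they can by blocking or creating contacts. A kinase fused to the purification tag GST can, for unknown reasons, modify a substrate that the free enzyme leaves alone.

For human TRPM2, the damaging extension is triple HA, which permits surface delivery but nearly silences the H2O2 response and greatly diminishes ADP-ribose currents. That would leave little to inhibit. This proposal, however, stops after one copy, the arrangement that largely restores function and gives robust currents at exactly this ADP-ribose concentration.

Reversible suppression, absent with vehicle, would support the stated conclusion. I recommend proceeding with the construct and controls as written.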